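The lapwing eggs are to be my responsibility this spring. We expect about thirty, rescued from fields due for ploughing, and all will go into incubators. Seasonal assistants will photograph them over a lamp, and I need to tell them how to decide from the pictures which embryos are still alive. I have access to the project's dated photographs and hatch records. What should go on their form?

My instinct is to ask for vessels and blood rings, as with hens. But when beginners score phone photographs of crested ibis eggs, that misses a strong cue at the blunt end. A sharp air-cell edge favors life, and blurring after the edge should have formed favors death or infertility. In lapwings its accuracy is unknown, so I will treat it as a candidate.

Age matters most. The ibis edge sharpens over Days 7–12, and I cannot borrow those dates. I will sort our pictures of lapwing eggs that hatched by age, and mark when they often lack a sharp edge or visible vessels. I expect the youngest to lack both. At the marked ages, those absences will not count against an egg.

The form gets four columns: age, air-cell edge, vessels, and whether the shadow at the pointed end is evenly dark and distinctly outlined. Assistants will photograph both ends daily, and every suspect egg goes back into the incubator for me to candle again before any disposal.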